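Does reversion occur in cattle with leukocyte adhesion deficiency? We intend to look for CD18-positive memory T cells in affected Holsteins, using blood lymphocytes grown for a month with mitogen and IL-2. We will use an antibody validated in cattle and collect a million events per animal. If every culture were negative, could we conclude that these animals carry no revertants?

People will ask whether you are collecting enough events, but a million is ample for a population of a percent or so. My concern is that you would be taking a census after many generations of growth. Any subgroup that lags loses ground with each generation, until it is indistinguishable from background.

Human LFA-1 deficiency offers a warning, albeit from few patients. Revertant memory T cells can fail to divide with PHA or CD3/CD28, and are virtually lost as deficient cells expand. Cattle may or may not behave alike, but if they do, you would score mosaic animals as negative.

Your conclusion would therefore cover only the cultures. To learn about the animals, stain uncultured blood with memory, CD4, CD8 and γδ markers alongside CD18. Sort any positives and sequence them straight away, without depending on their growing afterwards. A division-dye assay with counts, comparing positive and negative memory cells with those of a healthy animal, should show whether culture loses bovine revertants too.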